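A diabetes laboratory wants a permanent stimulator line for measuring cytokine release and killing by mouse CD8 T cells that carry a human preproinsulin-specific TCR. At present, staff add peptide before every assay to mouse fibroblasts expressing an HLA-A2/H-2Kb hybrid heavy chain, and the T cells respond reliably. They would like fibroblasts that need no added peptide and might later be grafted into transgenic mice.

**Question 1. A student suggests linking the peptide, mouse β2m and a Y84A heavy chain, with a disulfide trap as the fallback. What is the risk?**

Both versions could be completely inactive despite the reliable TCR. Matching β2m to the host sounds sensible, but the peptide-binding domains here are human, and mouse β2m may destabilize them. Alternatively, modifying residue 84 may spoil presentation. Expressing whole preproinsulin, with or without ubiquitin, is also uncertain because it relies on mouse processing and loading.

**Question 2. What should the laboratory make, and how certain is that choice?**

The best-supported single-chain trimer combines human β2m, unaltered Y84 and H74L. From the N-terminus, its parts are the human β2m leader, the epitope, a glycine-serine spacer of 15 residues with no cysteine, mature human β2m, a glycine-serine spacer of 20 residues and the anchored hybrid heavy chain. Positions refer to the mature heavy chain. A control should differ only by carrying an unrelated peptide.

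It is not known whether the β2m species, the tyrosine or H74L is responsible for recognition. The evidence is also thin and comes from tumor cells, so this epitope in fibroblasts needs fresh validation.

**Question 3. How should that validation proceed?**

Begin with the existing pulsed fibroblasts to verify each T-cell batch, raising low HLA with IFN-γ pretreatment. Next, detect the trimer by surface staining for human β2m. Measure lysis and cytokines against the test and control lines, leaving some supernatant undiluted. Should only the pulsed cells work, compare β2m species and groove variants as separate factors and pick by antigen-specific response. Include a receptor with almost no binding to expose effects of excessive antigen density. Before grafting experiments, compare how engineered and parental cells persist or grow in HLA-A2/H-2Kb mice, since human β2m need not trigger rejection. None of this establishes that beta cells generate the epitope themselves.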